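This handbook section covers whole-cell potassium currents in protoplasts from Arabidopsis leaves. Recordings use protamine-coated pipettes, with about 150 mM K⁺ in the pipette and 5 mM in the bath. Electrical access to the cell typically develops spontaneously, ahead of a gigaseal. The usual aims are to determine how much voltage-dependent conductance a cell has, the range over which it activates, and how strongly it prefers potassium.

The first two steps largely decide whether you get a recording.

1. **Select a 0 mV command before approaching the cell.** Break-in comes without warning. At the customary −60 to −80 mV, inward current in these cells often increases until the cell is lost.

2. **Stay at zero while the cell settles.** The current usually shrinks to a steady level within ten minutes. An enlarging inward current warns of failure.

3. Measure input resistance and access using small pulses, because even a bad seal looks quiet near zero.

4. Switch off leak subtraction. Roughly two-thirds to nine-tenths of the AKT2-like conductance can be active at this hold, and subtraction would discard real current.

5. Deliver one-second steps from +120 to −160 mV, spaced by 20 mV, **with 20–30 seconds at 0 mV between sweeps**. Positive steps close the channels, and short negative excursions are tolerated.

6. Append a 30 ms ramp from +70 to −70 mV to each step. Provided the current is linear, its slope gives the conductance G reached during that step.

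7. Correct voltages for your liquid junction potential. With potassium gluconate inside and dilute chloride outside, the membrane may be about 23 mV more negative than commanded.

8. Normalize G to membrane area to allow for cell size, and fit each cell with G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]). V is corrected step voltage, G_b is background including leak, G_max is the plateau, z is gating charge, and V½ is the midpoint. F, R and T have their usual meanings.

9. Read the reversal potential where the ramps cross. A value near −30 mV, far positive of E_K, implies that other ions contribute. Extra bath K⁺ should move it positively, perhaps by just a third of the Nernst prediction.

The holding advice reflects a single laboratory's practice, without a known voltage threshold or mechanism. Before adopting a more negative hold, compare drift and survival in pilot cells.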